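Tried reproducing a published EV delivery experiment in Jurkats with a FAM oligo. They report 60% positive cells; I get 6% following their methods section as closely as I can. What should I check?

Check first how much oligo actually reaches the cells after cleanup. Papers often quote the input amount, and loading and recovery vary widely between labs. Read your final prep against a FAM oligo standard curve, with a little detergent to relieve quenching, and count particles before and after cleanup.

- If recovery is low, try skipping cleanup, since one ultracentrifugation can lose most of a prep of tens of micrograms. Add the whole loading mixture and subtract the signal from the same total oligo without EVs. If free oligo enters readily, scale up and try size exclusion or ultrafiltration, rechecking recovery. If particles survive but fluorescence doesn't, loading is the problem, and a cholesterol-tagged oligo is the easiest fix.
- If the prep is bright, increase exposure. Jurkats take up EVs fairly poorly, so try 1, 3 and 10 times your dose on 100,000 cells in 100 µL, reading at 4 and 24 hours.
- If the whole histogram shifts slightly, gating could explain much of the gap. Compare median fluorescence relative to untreated live singlets. FAM also dims in acidic endosomes, so Alexa Fluor 647 may reveal uptake you're missing.
- Their 60% may include surface binding or oligo aggregates, especially after electroporation. Run oligo processed without EVs, a 4 °C incubation and a trypan blue quench.

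Include cells electroporated directly with the oligo to confirm detection. Ask the authors for their gating, particles per cell and serum conditions, too. If your controls behave and higher doses don't help, your lower figure may be right for these EVs.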